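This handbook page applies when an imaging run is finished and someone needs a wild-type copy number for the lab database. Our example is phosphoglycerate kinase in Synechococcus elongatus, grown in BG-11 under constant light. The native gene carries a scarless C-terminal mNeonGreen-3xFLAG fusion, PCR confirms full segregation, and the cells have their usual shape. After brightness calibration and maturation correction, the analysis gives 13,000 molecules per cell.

1. Divide the count by the tagged-to-wild-type abundance ratio, using 0.5 if it is unmeasured. Here, enter **about 26,000 copies**. This tag tends to halve protein levels in S. elongatus, core metabolic enzymes included, so even a perfect fusion count will probably understate the wild type.

2. Label the entry provisional and keep the original count. The factor has a narrow evidence base, and this kinase could lose more or nothing at all.

3. Confirm that the strain qualifies. Retained cassettes can raise brightness, and Sec export can impair fluorophore folding. Mislocalization, altered shape or incomplete segregation also rules out the default.

4. Measure the ratio when precision matters. Compare shared native peptides by whole-cell mass spectrometry in about four matched cultures per strain. Scale to the bulk proteome, because binding partners may drop too.

5. Blot for cleaved mNeonGreen, because free fluorophore gets counted as enzyme.

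6. Check against absolute values from untagged cells grown similarly. Look at ratios, since a strong correlation survives even when every count is halved.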